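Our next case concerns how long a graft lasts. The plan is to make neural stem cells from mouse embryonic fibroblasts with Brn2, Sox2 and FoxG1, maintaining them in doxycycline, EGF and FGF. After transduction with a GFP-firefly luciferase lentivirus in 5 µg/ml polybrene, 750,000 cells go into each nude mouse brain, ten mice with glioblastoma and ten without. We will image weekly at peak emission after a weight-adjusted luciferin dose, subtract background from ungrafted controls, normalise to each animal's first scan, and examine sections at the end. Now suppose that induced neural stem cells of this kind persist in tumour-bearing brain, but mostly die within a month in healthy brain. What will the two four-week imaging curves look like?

Firefly luciferase needs ATP, so its light reports living, labelled cells, and dead cells stop contributing quickly. Only the graft carries the reporter, so tumour growth adds no light of its own. Normalising to the first scan starts both groups at 100% and removes most fixed differences in injection depth and delivered cell number.

One concern is that leaky tumour vessels could deliver more luciferin and make an equally small graft look brighter. A constant advantage would cancel on normalisation, although one that grows with the tumour would not. Luciferin does reach healthy brain, however, and imaging at peak emission accommodates differences in uptake timing. To conceal the loss of most of a graft, delivery would have to change by roughly an order of magnitude. A smaller distortion is more likely, and tumour blood and hypoxia can dim the signal as well.

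Another concern is that doxycycline withdrawal after grafting could alter cell state and silence the reporter, mimicking death. Both groups undergo the same withdrawal, and a conventional constitutive reporter does not depend on doxycycline. Silencing would have to be extensive and selective to reshape the comparison, and nothing here suggests that. The final sections provide a check on graft abundance independent of luciferin delivery.

The curves should therefore separate clearly. In tumour-bearing mice, the signal should remain a substantial fraction of its starting value, roughly level or with a modest early dip, for as long as tumour burden allows imaging. A sustained rise would suggest proliferation, which persistence alone does not imply. In healthy mice, the signal should fall to a small fraction of baseline by week four, possibly approaching background. The exact timing of that fall is not specified by the assumption, but the final sections should agree, showing many GFP-positive cells in tumour-bearing brains and few in healthy ones.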